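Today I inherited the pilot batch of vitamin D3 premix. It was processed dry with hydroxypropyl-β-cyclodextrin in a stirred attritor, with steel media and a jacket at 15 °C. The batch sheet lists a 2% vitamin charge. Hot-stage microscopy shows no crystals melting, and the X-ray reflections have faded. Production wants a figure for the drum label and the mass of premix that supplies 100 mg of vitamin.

The easy answer is 5 g, but that assumes everything charged came out unchanged. An attritor works by impact and shear, and its jacket only removes heat after the contacts have generated it. D3 is sensitive to heat and oxidation. Its crystals would vanish whether it had been complexed or destroyed, so neither observation supports a label claim.

I need chromatography that separates intact D3 from its breakdown products. I'll sample several places in the drum, extract each sample, and run them by HPLC beside a hand-mixed control. The label gets intact vitamin mass divided by premix mass, and production gets 100 mg divided by that fraction.

If I find well under 2% after allowing for moisture, I'll repeat with a longer extraction and wash down the tank, arms and media to look for stuck material. If the vitamin is really gone, I'll recommend evaluating spray-drying or freeze-drying, since a bigger scoop would also deliver more degradation products. I can't borrow a correction from another compound, and this batch may turn out fine.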